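Inhibitors are meant to reveal how much a cell needs an enzyme. In a tolerant fungus, two calcineurin inhibitors can both suggest little need, although deleting the gene is much more damaging. Possibly neither drug accumulates enough to work fully.

Antibody staining is meant to verify a fluorescent reporter. If the reporter retains a native fragment that the antibody binds, however, the two match even where expression is wrong. Both confirmations lack independence from what they confirm.

**Worked case**

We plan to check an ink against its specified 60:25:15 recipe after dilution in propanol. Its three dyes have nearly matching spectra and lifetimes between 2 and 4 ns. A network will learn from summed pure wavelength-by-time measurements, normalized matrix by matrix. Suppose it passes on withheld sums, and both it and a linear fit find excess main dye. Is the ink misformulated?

Every check here assumes that mixtures reproduce the reference spectra, and a common assumption produces common errors. The two estimates resemble the paired inhibitors, while withheld sums, like the antibody, return their own input. Small spectral deviations, probably mistaken for composition, could create the excess and condemn good ink.

Before judging, retrain with each channel's decay scaled to equal peak height after summing. Omit dim channels, applying the same mask and scaling to the ink. Because experience with this correction is limited, also measure a hand-prepared 60:25:15 standard. Call the ink misformulated only if the standard reads correctly and the excess persists beyond replicate scatter.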